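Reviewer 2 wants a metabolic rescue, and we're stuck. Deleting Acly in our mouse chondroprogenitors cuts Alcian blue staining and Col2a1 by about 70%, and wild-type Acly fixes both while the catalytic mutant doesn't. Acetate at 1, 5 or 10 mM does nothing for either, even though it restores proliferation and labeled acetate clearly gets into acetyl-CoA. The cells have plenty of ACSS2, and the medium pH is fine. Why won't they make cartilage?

My best bet is that acetate restores acetyl-CoA for growth, but not for acetylation at cartilage enhancers. ACSS2 and ACLY may feed separate pools, which whole-cell labeling can't distinguish. That's uncertain in chondroprogenitors, so run H3K27ac ChIP-qPCR at Col2a1 and Acan enhancers, with and without acetate. If it stays low, you could try nuclear-targeted ACSS2 plus acetate from before induction, but include control cells, since pushing this bypass can worsen differentiation.

If acetylation recovers, suspect ACLY's other jobs, making oxaloacetate and clearing citrate, which acetate can't replace. Measure citrate, aspartate and NAD+/NADH. Try acetate plus 1 to 2 mM pyruvate (if your medium lacks it) or 10 mM aspartate. If citrate is high, try acetate with partial Slc25a1 knockdown.

Should neither work, give the reviewer what you have. Wild-type Acly is your rescue through the native route, and acetate's failure doesn't exclude an acetyl-CoA mechanism. The catalytic mutant shows that activity is required, and restored proliferation shows that acetate is used and that the cartilage defect isn't simply poor growth.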